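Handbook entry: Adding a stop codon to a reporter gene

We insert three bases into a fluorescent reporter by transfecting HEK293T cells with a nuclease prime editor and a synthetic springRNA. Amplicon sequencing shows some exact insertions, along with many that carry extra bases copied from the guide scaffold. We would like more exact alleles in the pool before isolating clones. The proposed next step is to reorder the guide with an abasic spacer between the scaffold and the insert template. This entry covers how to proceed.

Go ahead with the spacer. It is a poor way to gain exact alleles in zebrafish embryos, where it reduces scaffold copying without detectably raising exact insertions, and where a homology arm is the better remedy. This work uses cultured human cells, in which the spacer does help, so the usual fix applies.

1. Keep the target, insert template and primer-binding site unchanged. Any difference in outcome can then be attributed to the modification.
2. Order the guide with the abasic spacer between scaffold and template. The reverse transcriptase stops there, after copying the insert and before reaching the scaffold.
3. Transfect replicate wells with the old and new guides on the same day, using equal amounts of editor and RNA. Delivery varies between sessions, so an earlier run makes a weak baseline.
4. Leave one well untransfected. It reveals sequencing errors and existing variants that could be mistaken for edits.
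5. Harvest all wells at the usual time and sequence the same amplicon. Edits accumulate after transfection, so the timing must match.
6. Sort the reads into exact insertions, imprecise insertions, indels alone and unedited sequence. Note how many imprecise insertions contain scaffold, because a drop confirms that the spacer is stopping the enzyme.
7. Divide exact reads by all reads for each well. The size of the benefit depends on the target, and this fraction guides how many clones you will need to screen.
8. Isolate single cells from the pool with the highest exact fraction and expand them. That pool offers the best chance of a correct clone for the effort spent.
9. Sequence across both junctions in each candidate before freezing it. Loss of fluorescence is insufficient evidence, since a frameshifting indel can also switch off the reporter.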